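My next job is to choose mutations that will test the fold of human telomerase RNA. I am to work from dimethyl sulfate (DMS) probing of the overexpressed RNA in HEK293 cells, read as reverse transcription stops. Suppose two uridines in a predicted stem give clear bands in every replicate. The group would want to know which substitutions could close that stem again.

I could waste these mutants on a stem that was never open. Reproducible U stops in this RNA often sit on pseudouridines, likely because those react more readily with DMS. Since results vary between labs, I need evidence from our own material.

I will map DMS-free cellular RNA with the carbodiimide CMCT, followed by alkaline stripping and primer extension. A stop absent from both a no-CMCT sample and a CMCT-treated unmodified transcript would indicate probable pseudouridine. Both bands stay in my profile as possible modifications, and I will order the mutants only after that test.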